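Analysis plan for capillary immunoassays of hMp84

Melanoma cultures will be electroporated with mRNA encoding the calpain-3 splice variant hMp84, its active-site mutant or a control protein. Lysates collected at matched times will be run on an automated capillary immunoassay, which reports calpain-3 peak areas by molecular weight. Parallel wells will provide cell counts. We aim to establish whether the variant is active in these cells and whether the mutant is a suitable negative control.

A hasty analysis would count every fragment peak as autolysis and reject a fragmented mutant as still active. Mutation removes only self-cleavage, and other proteases may cut either construct. Unlike muscle calpain-3, hMp84 in melanoma should give substantial full-length protein and similar fragments from both, although essentially only the wild type harms cells.

Because this expectation rests on qualitative blots, we will compare fragment area divided by fragment plus full-length area. Equal fractions will suggest other proteases, and a partial drop in the mutant will suggest both routes. We will judge activity separately by substrate cleavage.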